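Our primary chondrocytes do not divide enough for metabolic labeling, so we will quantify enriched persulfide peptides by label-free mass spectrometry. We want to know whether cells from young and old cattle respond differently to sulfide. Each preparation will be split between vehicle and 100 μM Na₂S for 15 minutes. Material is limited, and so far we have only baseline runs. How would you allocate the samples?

Spend your first cells on a pilot of vehicle, your sulfide pulse, and 200 μM Na₂S₄ for 30 minutes, normalized to unenriched input. However you quantify, brief sulfide may raise virtually no sites, making both ages look alike because neither responded.

If sulfide shifts the ratios, proceed, retaining the polysulfide control. If polysulfide alone does, adjust sulfide dose and duration before comparing ages. If neither does, troubleshoot the workflow. Reports conflict for reasons still untested, and 1 to 24 hours of sulfide raises total persulfidation in some cells, so measure that in yours too.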